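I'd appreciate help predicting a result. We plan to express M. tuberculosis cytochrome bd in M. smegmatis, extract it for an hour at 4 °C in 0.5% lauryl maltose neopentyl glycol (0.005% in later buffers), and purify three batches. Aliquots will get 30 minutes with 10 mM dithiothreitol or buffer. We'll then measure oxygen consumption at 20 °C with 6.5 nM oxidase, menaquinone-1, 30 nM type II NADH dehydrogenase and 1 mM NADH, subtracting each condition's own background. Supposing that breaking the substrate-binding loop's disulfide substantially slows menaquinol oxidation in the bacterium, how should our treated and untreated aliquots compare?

The obvious expectation is that the treated aliquots will consume oxygen more slowly. Thirty minutes in 10 mM dithiothreitol is normally enough to open an accessible disulfide, and your assay measures the same reaction that you suppose slows in the bacterium.

What could undo this is purification changing the loop, so that its disulfide no longer matters. The detergent would have to distort the quinol-binding region, or the bond would have to be open already in the untreated enzyme. Neither is likely here. Lauryl maltose neopentyl glycol is a mild detergent well suited to keeping respiratory complexes intact, and an hour of cold extraction followed by 0.005% is gentle handling. The loop faces the oxidizing outer side of the membrane in a closely related host, and a disulfide formed there should survive aerobic purification without reductant. Detergent and a short-chain quinone may shift the absolute turnover rate, but both aliquots share those conditions. Any extra oxygen consumption from dithiothreitol itself is covered by your separate background subtractions.

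The straightforward prediction holds. In each of the three batches, the treated aliquot should have a clearly lower background-corrected rate than its buffer partner, although the fold change need not match that in the cell. Divide each corrected rate by the 6.5 nM oxidase concentration to obtain turnover, and report the treated-to-untreated ratio for each batch.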